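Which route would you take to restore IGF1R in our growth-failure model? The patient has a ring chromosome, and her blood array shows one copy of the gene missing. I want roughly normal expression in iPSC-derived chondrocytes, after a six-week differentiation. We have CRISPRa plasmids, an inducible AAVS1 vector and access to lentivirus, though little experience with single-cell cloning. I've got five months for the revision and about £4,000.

I'd use lentiviral IGF1R cDNA, delivered to pools at the chondroprogenitor stage. It needs no single-cell cloning and reduces the silencing you get when transduced iPSCs go through a long differentiation.

First, confirm that your iPSCs still lack that copy. Ring chromosomes can be lost in culture and replaced by a duplicate of the normal homologue, so the blood result may no longer apply. Run IGF1R copy-number qPCR now, followed by a SNP array and karyotype at the passage you'll differentiate. Compare all of chromosome 15 with her blood array, since a ring still visible by banding may have lost more genes, causing defects that IGF1R won't rescue. If the line has corrected itself or lost more, return to an earlier vial or another clone and check that too. A corrected clone is a useful comparator, although disomy 15 alters imprinting.

Order the roughly 4.1 kb coding sequence under a modest promoter such as PGK or EFS, with a small selection marker and a matched empty vector. Transduce at the last monolayer stage, piloting MOIs of 0.3, 1 and 3, and select briefly before making pellets. Choose the condition closest to healthy controls by surface IGF1R flow cytometry, since a western can hide a mixture of very high and low expressers. At week six, recheck receptor levels, repeat the array, and measure phospho-AKT after serum and insulin starvation followed by 10 to 15 minutes of IGF-1 at 1 to 50 ng/ml. Standard ITS contains enough insulin to activate IGF1R, so pilot lower insulin for your phenotype assay.

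Allow six weeks for checks and virus, three for the pilot and nine for three staggered differentiations, leaving about three spare. Roughly budget £600 for genetics, £1,200 for constructs and virus, and the remainder for culture and assays, including the week-six arrays.

If the defect arises before the progenitor stage, use your AAVS1 vector in a drug-selected pool and titrate doxycycline, watching for silencing during differentiation. CRISPRa is better if reviewers insist on the endogenous gene, but holding a twofold increase for six weeks would take more optimisation.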